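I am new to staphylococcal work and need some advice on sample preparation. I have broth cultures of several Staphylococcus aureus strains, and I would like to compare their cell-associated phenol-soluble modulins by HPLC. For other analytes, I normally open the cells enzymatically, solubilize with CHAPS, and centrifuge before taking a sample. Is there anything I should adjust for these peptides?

Yes, skip opening the cells. Agitate each intact pellet in 2% CHAPS or 6 M guanidine hydrochloride for 10 minutes on a vortex mixer, centrifuge, and work up the supernatant. Lysing first tends to lower recovery of these peptides, perhaps because they cling to freed proteins or lipids and are removed with the debris. Support for this is limited, so try both preparations on one of your own cultures. Compare your strains by what washes off their surfaces, and do not use a cleared lysate as a total or to calculate what lies inside.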